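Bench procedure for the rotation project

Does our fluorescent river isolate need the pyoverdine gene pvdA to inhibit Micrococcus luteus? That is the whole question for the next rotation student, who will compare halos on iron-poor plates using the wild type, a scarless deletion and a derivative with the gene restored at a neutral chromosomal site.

Losing a halo with a pyoverdine gene does not identify the inhibitor, which takes purified compound at the producer's level. This project asks only about the gene, so ordinary genetics suffices.

1. Spot all three strains at equal density on the same agar, so that conditions match.
2. Overlay the indicator and measure halos from three independent cultures, to establish reproducibility.
3. Check that restoring the gene restores inhibition, which excludes stray mutations.

If the halo disappears and returns with pvdA, conclude that the gene is required, whatever molecule does the inhibiting.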